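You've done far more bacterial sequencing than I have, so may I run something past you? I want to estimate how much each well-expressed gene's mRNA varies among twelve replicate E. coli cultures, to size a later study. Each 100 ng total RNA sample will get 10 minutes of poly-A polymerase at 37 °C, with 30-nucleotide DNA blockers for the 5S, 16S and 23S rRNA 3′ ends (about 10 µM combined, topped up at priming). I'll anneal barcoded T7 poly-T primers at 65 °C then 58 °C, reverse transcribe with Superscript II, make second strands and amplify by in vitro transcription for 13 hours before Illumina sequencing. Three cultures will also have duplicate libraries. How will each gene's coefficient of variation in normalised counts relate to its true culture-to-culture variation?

Let me think about what varies between samples. You have true culture differences, library preparation noise and counting noise, and their squared CVs approximately add. Counting contributes about 1/mean count, so at 1,000 reads its CV is only 3%. Linear T7 amplification should keep preparation noise modest.

Could the blockers bind some mRNAs and reduce their capture? A few might have partial matches, but every sample gets the same blockers in large excess, so an affected gene would lose about the same fraction each time. That scales its mean and standard deviation together, leaving the CV unchanged provided counts remain high.

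Your duplicates will estimate the combined technical noise, best pooled across genes of similar abundance since there are only three pairs. For illustration, a true CV of 20% with 10% technical noise would read as 22%. Twelve cultures also leave each CV uncertain by roughly a fifth of its value.

So each measured CV should track the true variation and run somewhat high, most noticeably for the steadiest genes. Subtract the technical CV² for the biological component, and use the total to size a study with the same protocol.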